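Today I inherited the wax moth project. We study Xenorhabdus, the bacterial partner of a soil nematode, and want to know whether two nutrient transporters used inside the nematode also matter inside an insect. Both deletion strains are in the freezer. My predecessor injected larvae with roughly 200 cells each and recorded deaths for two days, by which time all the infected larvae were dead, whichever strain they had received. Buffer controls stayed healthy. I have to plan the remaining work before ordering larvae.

Records like these arise when someone picks a dose because it kills dependably. With a very lethal bacterium, that dose can leave so much capacity to spare that a somewhat weakened mutant still kills on schedule. Even if a severely impaired control strain stood out, these transporters could have effects I cannot see. I need to work where the larvae occasionally win.

1. I will titrate the parent through roughly 200, 70, 20 and 7 CFU, continuing if necessary, until some larvae survive. My target is 90–95% mortality. This choice matters most, since a threefold change can decide whether a defect shows.

2. I will check whether empty injections could explain the survivors. For a Poisson mean of m cells, the uninfected fraction is exp(−m) and the coefficient of variation is 1/√m. Ten cells gives a tolerable 32% variation and almost no misses. Three cells leaves 5% uninfected, which could account for all my survivors.

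3. I will inject all three strains at the target dose and at threefold more, with over 50 larvae per group and buffer controls. Plating each suspension will reveal any shortfall that could imitate attenuation.

4. I will keep scoring for at least four days, and longer if deaths continue, because small inocula kill later.

5. I will compare each mutant with the same day's parent by log-rank test, separately by dose, and record both timing and final survival.

6. I will repeat with independent cultures and try to complement any defect.

Attenuation at both doses would point to a larger role, and attenuation at just the lower one to a smaller role. The evidence behind these targets is narrow and comes from flies, so my own titration has to set the numbers. The answer will apply to injected larvae and will leave natural infection open.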